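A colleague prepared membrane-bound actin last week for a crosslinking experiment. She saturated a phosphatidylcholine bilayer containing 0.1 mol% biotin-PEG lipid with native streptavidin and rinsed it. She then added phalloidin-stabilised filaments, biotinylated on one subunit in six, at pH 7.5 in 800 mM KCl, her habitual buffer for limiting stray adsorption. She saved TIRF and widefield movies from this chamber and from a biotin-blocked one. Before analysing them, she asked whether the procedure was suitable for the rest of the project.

Coverage in images like these depends on whether filaments can approach the linker, because biotin's affinity matters only after it reaches the binding pocket. Actin is negatively charged. When the linker is positively charged avidin, attraction helps it arrive, and high salt can remove that help and leave a nearly bare membrane.

Her linker is native streptavidin, which has a pI of about 5 and is negative at pH 7.5. Salt therefore screens a repulsion and helps loading. Her 800 mM KCl lies within the appropriate range of 0.5–1 M, and she should keep it. The routine can proceed as follows.

1. Prepare the same bilayers and filaments, saturate the surface with native streptavidin, and rinse away the excess.
2. Introduce filaments in the 800 mM buffer with a cut tip, aiming for about 10–100 nM actin in the chamber to avoid clumps.
3. Leave each addition for about ten minutes. Stop when another adds no density, which generally takes two to five rounds.
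4. Flush with five to ten chamber volumes at 800 mM KCl.
5. Compare the two kinds of movie. Fully tethered filaments form still lines in TIRF, while a dot may prove in widefield to be a filament waving from one anchor. Filaments floating above an already dense layer simply indicate saturation.
6. Examine the blocked chamber with the same display settings. It should hold few filaments. If it holds many, attachment cannot be credited to biotin, and neutravidin is the next linker to use.
7. Exchange into the crosslinking buffer and verify that the layer remains attached.

Support for this salt range is largely qualitative, so her own movies and blocked control are the right check on coverage and specificity. Nothing in the procedure she described needs changing, and she can go on to the analysis.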